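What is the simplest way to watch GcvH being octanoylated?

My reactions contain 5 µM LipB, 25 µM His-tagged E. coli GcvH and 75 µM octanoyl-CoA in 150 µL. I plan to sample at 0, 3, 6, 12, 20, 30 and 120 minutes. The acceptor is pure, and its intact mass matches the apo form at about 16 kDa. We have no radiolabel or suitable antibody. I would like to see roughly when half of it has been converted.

Octanoyl-GcvH migrates ahead of apo-GcvH on a standard 12% SDS gel, far enough to give its own band. You would never predict that from an extra 126 Da, but mass is a poor guide to the mobility of small acidic proteins. A 12% native gel gives a less distinct pair, although higher percentages might work.

Put each aliquot straight into SDS loading buffer, to 1× final, and keep it at −20 °C. First run apo protein mixed with your 120-minute sample, and tune the loading and run length until the doublet is clear. Then run the series with apo and no-enzyme lanes, which identify the bands more reliably than markers do.

Ignore LipB and calculate lower / (upper + lower) for the GcvH bands in each lane. Your halfway time is where this crosses 0.5. Treat it as approximate until you have calibrated with known mixtures, because the shift is only established qualitatively. Confirm the product by intact mass, and check a few time points by C18 HPLC.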